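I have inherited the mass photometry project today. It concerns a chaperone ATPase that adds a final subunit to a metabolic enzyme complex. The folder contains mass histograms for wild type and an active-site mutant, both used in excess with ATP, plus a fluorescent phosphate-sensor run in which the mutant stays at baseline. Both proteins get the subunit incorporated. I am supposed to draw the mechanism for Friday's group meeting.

I am tempted to draw an arrow labelled "no hydrolysis needed", but what could that sensor actually see? It binds phosphate in solution. A chaperone that cut one ATP and stayed closed around the products would leave it dark. With chaperone in excess, no molecule has to work twice, so incorporation could look normal too.

I therefore need the identity of the bound nucleotide, and mass photometry cannot resolve that. I'll assemble the mutant complex with alpha-labelled ATP, using less nucleotide than enzyme, quench timed samples in denaturant and run thin-layer plates. The alpha label stays with ADP, so I will count it whether it was released or trapped. A mock preparation without chaperone will cover contaminating activity.

Finding ADP would show that cleavage happens, though not that assembly needs it. For that I'll compare buffer, ATP and AMP-PNP with both proteins. Incorporation stimulated by the analogue would favour binding alone, while failure could just reflect poor mimicry.

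Friday's slide will say that repeated cycling appears unnecessary, with binding and single cleavage drawn as alternatives.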